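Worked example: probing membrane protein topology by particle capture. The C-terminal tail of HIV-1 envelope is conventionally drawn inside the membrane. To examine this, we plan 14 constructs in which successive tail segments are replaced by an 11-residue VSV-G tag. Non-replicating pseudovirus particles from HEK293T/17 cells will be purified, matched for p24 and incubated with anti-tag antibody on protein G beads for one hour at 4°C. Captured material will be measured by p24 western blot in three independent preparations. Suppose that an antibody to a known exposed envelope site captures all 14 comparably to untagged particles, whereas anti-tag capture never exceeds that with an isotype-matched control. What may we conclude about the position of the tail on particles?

Antibody capture works best on intact particles with plentiful, protruding epitopes, so I would ask whether yours meet those conditions. HIV particles carry few envelope spikes, and tail changes can reduce incorporation further, which could produce a negative result wherever the tag lay. Your exposed-site antibody deals with that well: all 14 constructs are captured like untagged particles, so each carries enough envelope for this assay. Broken membranes would tend to expose internal tags and give false positives, which you do not see.

The method also assumes that an external tag would be recognised. Parts of this tail associate with membrane, and a tag lying against the lipid or beneath the ectodomain could be out of reach of a bead-bound antibody. That could explain individual negatives, but it is a strained explanation for 14 successive positions, since a substantial external loop should present at least one of these hydrophilic tags. Likewise, one replacement might disturb the local topology, but it is unlikely that every one would. The only simple failure common to all constructs would be an anti-tag antibody that does not work on the beads. That is unlikely with a well-established linear tag, and you can check it by immunoprecipitating the tagged envelope from detergent-lysed particles, blotting for envelope because p24 will no longer follow it.

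With that reagent check, you may conclude that none of the tagged segments is detectably exposed on these particles, which supports the conventional placement of the tail on the inner side of the viral membrane. The assay does not distinguish a tail free in the interior from one embedded in the inner leaflet, and it does not exclude rare or transient exposure, or a different arrangement on cells.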